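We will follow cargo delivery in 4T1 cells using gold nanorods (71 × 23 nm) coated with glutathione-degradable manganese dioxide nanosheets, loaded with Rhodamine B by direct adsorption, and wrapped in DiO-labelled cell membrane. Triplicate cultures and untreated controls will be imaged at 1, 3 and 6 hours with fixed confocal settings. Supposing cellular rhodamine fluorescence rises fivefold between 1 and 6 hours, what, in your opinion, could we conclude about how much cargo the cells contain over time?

You could conclude that the cells contain more fluorescent rhodamine at 6 hours, but not that they contain five times as much cargo. Total cargo might have risen substantially or hardly changed.

The difficulty is that the dye's brightness depends on whether it is still on the carrier. Manganese dioxide nanosheets absorb broadly across the visible spectrum and efficiently quench nearby fluorophores, and the gold can add to this. Direct adsorption puts Rhodamine B well within quenching distance. That would cancel out of a fold change if the quenched fraction stayed constant, but your coating is designed to dissolve in intracellular glutathione, releasing the dye over the same hours that you are imaging.

The effect could be large enough to explain the whole result. As an illustration, suppose bound dye is 5% as bright as free dye. Going from 10% to 70% released would raise the signal fivefold without another molecule entering the cell. Continued uptake probably contributes too, but these images cannot separate it from release. Triplicates, fixed settings and untreated controls do not resolve this, and DiO tracks the membrane wrapping, which can part from the cargo.

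To measure content, wash and lyse parallel cultures at each time point, dissolve the manganese dioxide completely with excess glutathione, and spin out the gold. Read rhodamine against standards in matched lysate and normalize to cell number, checking recovery with a known amount of loaded particles spiked into untreated lysate. Gold measured by ICP-MS would independently show carrier uptake. If total rhodamine stays flat while the confocal signal climbs, the rise mainly reflects release, whereas a matching fivefold increase would support accumulation.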